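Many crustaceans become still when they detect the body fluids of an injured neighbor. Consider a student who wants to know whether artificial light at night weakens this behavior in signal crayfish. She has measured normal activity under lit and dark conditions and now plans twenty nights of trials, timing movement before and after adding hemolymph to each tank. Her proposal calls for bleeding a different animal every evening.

A nightly donor ties the source of the stimulus to the date, so an unusually potent donor looks like an unusually responsive night. The remedy, where the cue permits it, is a single frozen pool.

In northern crayfish, water flushed over fresh cuts retains its effect for around a month at −20°C. Three donors, each yielding 100 mL, are pooled, and the filtered liquid is frozen without delay in daily amounts. Each is thawed, diluted tenfold and used within about 3.5 hours, at 20 mL per 10 L of tank water. Dilution supplies the volume, while freezing preserves it.

The student cannot simply assume the same holds for her. Findings vary among laboratories, and both her species and her material differ. She should first run fresh hemolymph, frozen hemolymph and water side by side at her intended dose, since an excessive dose can conceal lost potency. If both preparations reduce movement comparably, she can adopt a frozen pool, retaining water controls to detect decline. If only fresh material works, freezing is unsuitable. If neither works, she has learned nothing about storage and must revisit the dose or assay.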